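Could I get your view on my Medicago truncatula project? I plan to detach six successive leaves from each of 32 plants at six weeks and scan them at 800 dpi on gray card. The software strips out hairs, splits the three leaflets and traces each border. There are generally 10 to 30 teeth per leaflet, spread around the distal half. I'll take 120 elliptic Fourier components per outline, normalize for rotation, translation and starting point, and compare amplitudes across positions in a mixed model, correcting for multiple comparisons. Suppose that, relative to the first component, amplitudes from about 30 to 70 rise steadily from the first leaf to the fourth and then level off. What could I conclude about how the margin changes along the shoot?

Let's start by putting the teeth on the frequency axis. With 10 to 30 teeth along about half the perimeter, their spacing corresponds to roughly 20 to 60 cycles per circuit. We might worry that stopping at 120 components smooths them away, but that cutoff is about twice the highest basic tooth frequency. We lose some sharpness at the tips, while the teeth themselves are retained. Dropping higher components also leaves the amplitudes from 30 to 70 unchanged.

Next we ask what else differs between positions, and the obvious thing is size. Dividing by the first component cancels magnification, but it does not cancel a fixed pixel error, which counts for more on a small leaflet. At 800 dpi a pixel is about 32 µm, whereas teeth are roughly a few tenths of a millimetre deep, and tracing noise spreads across many components. To create our trend, that noise would have to rival the teeth and grow towards leaf four. If the later leaflets are larger, as is usual early along the shoot, its relative contribution falls instead.

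Finally, we should ask what moves power into this band. Deeper or sharper teeth can do it, but so can more closely spaced teeth, by shifting power up from below component 30. That limits how specifically we describe the change, although each possibility is a real change in the margin.

So we can conclude that fine, tooth-scale serration becomes more pronounced relative to leaflet size from the first sampled leaf to the fourth, then reaches a plateau through the sixth. That is consistent with a heteroblastic progression, bearing in mind that position and leaf age go together in a single harvest. To say whether tooth depth, number or sharpness is responsible, we can measure those directly on the outlines we already have.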